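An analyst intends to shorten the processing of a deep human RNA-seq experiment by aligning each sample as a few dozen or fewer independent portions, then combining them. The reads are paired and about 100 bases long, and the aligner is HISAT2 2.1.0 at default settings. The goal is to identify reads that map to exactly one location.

**1. Will the combined output match a single run?**

No. Some otherwise multimapped reads become unique. With about 8–32 portions, unique reads increase by 1–2% and secondary alignments decrease by up to around a tenth. The alignment rate hides this by staying almost constant.

**2. Has mapping therefore improved?**

That does not follow. Each portion learns its own splice junctions. Portions might overlook true junctions, or a single run might amass false ones, but both explanations remain conjecture. Neither output can be taken as correct.

**3. How should the analyst decide what to run?**

Align a representative sample once in portions and twice whole, keeping version, index, options and threads per process constant. Compare uniqueness, secondary alignments, positions and chiefly the final result. Accept portions if differences are trivial or within the variation between whole runs. If not, retest using `--no-temp-splicesite` and shared trusted junctions, a plausible but unverified repair, and check spliced reads against the default whole run. Should important differences remain or needed junctions disappear, use whole samples and defaults.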